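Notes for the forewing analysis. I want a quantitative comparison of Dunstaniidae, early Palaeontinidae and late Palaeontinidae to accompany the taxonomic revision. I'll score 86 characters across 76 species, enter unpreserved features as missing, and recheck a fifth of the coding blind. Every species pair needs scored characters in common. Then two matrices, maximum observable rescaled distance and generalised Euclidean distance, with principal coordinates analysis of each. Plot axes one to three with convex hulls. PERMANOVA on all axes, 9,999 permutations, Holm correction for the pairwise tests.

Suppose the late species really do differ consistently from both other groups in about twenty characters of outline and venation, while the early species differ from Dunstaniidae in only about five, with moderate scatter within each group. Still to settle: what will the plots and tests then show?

The two distances treat missing entries differently. Generalised Euclidean distance fills gaps with an average dissimilarity, so incomplete wings can plot partly according to preservation. The rescaled distance uses only shared characters, so incomplete wings mainly become noisier. To erase a difference spread over twenty characters, gaps would have to remove most of those characters from many species. Even a pair sharing only half the characters should retain roughly ten, so the main pattern should survive in both matrices.

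The late Palaeontinidae should separate along axis one, with a hull largely or wholly clear of the others. Early Palaeontinidae and Dunstaniidae should lie close together, probably touching or overlapping, with any offset more evident on a later axis. The first three axes may carry only a modest share of the variance, as is usual for discrete characters.

The overall PERMANOVA should be significant, as should both comparisons involving the late species after Holm correction. The strongest results may reach the unadjusted floor of p = 0.0001.

Early Palaeontinidae against Dunstaniidae will show a much smaller separation. It may well be significant too, even with overlapping hulls, because the five differences are consistent and the test uses all axes. That depends mainly on the size of the smaller group and the preservation of those five characters. I'll report centroid distances and R² beside the p-values to show that the major shift is the one to the late Palaeontinidae.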